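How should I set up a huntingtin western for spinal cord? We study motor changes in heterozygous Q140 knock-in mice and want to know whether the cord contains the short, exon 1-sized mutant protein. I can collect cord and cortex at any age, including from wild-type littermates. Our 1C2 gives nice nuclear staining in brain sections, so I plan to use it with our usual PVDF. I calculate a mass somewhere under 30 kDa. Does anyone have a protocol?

Switch to mEM48 and nitrocellulose. At endogenous levels, 1C2 can miss the short fragment on a blot even when it stains sections well. It does detect fragments in full-length knock-ins, but seeing those doesn't prove it sees the smallest. mEM48 picks up the soluble fragment as well as aggregates. PVDF is a separate risk, since exon 1 protein can disappear while longer forms look fine.

Here is how I would proceed.

1. Verify that your line has the mEM48 epitope, immediately following the proline-rich region of human exon 1.

2. Collect at two to four months, before much soluble protein shifts into aggregates. Take cortex too, as a reference.

3. Sonicate in RIPA containing protease inhibitors. Load the uncleared lysate on a 4-12% or 4-20% Tris-glycine gel.

4. Include wild-type cord, knock-in cortex and lysate from an exon 1 transgenic mouse with close to 140 repeats. Expect the transgenic lane to be far brighter.

5. Transfer the entire gel to nitrocellulose. Trimming off the stack discards the aggregates.

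6. Try mEM48 at 1:50, then adjust using your positive and wild-type lanes. The exon 1 end-specific antibodies 1B12 and 11G2 also work on direct blots, though their performance relative to mEM48 is unsettled.

7. Search around 50 kDa, nearly double your calculation. On 3-8% Tris-acetate, it can be around 100 kDa, so trust the repeat-matched control over the ladder.

Accept the band only if wild-type cord lacks it, as mouse IgG heavy chain also lands at 50 kDa. Your knock-ins should additionally show full-length mutant protein and larger fragments. Call the small band "exon 1-sized," since mobility neither defines its end nor distinguishes cleavage from incomplete splicing.

This advice rests on limited work in brain, and other groups have had mixed outcomes. Compare the two antibodies and membranes on your own samples before concluding that cord lacks the fragment.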